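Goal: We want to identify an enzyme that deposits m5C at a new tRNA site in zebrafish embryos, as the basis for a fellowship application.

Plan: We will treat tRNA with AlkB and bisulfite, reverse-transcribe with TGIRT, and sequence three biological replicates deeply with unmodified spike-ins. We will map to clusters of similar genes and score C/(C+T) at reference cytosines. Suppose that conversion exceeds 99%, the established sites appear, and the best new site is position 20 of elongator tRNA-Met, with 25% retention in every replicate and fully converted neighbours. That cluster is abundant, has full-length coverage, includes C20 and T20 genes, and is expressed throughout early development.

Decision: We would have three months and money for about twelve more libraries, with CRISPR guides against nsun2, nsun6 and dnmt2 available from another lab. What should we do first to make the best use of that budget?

Our 25% means methylation only if the reads showing C came from molecules that had a cytosine at position 20. This cluster also contains T20 genes, and we have been treating their transcripts as though they always read as T. Position 20 lies in the D loop, where uridine is commonly modified to dihydrouridine or acp3U. AlkB removes neither, and acp3U in particular can make TGIRT misincorporate. Dihydrouridine may also become harder to copy after alkaline treatment. Some modified uridines could thus be read as C, which we would score as resistance to bisulfite.

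Our controls exclude other problems. Conversion above 99% and fully converted neighbours argue against poor chemistry or protective structure, while abundance and full-length coverage make sampling noise unlikely. But a copying error would reproduce in every replicate, unmodified spike-ins would not reveal it, and recovering established sites says nothing about this one. If the T20 transcripts do read faithfully, they merely dilute the score, and the true methylation of C20 would be higher. We cannot yet tell these cases apart.

The available guides make a knockout screen tempting, but three targets and a control in triplicate would consume all twelve libraries. If the signal comes from uridine, we would expect three negatives and be unable to distinguish a false site from maternal enzyme or a wrong choice of candidates. We think that risk is substantial, although the site may still be real.

We should therefore establish which transcripts supply the C before injecting anything. In the existing reads, we would separate C20 and T20 genes using linked differences that survive conversion, and inspect all bases and deletions at position 20. We would then spend three libraries on the same RNA, omitting bisulfite but keeping AlkB and the alkaline step. C calls on T20 transcripts, especially with other errors, would point to modified uridine. If the genes cannot be separated, we would need mass spectrometry of the purified tRNA fragment. Only if retention belongs to C20 transcripts should the remaining nine libraries go to knockouts.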